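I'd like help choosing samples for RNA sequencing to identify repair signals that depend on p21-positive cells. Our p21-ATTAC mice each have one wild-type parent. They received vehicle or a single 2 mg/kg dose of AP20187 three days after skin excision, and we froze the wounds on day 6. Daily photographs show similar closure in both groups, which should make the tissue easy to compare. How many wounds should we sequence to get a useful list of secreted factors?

I would hold off on sequencing, because your comparison depends on having removed the cells while they were aiding repair. These samples may fail on both counts. Your mice are heterozygotes, in which that dose can be ineffective even though it slows closure in homozygotes. Low caspase expression is the likely reason. Day 3 is also late, as cells bordering the wound start making p21 from preexisting transcripts after roughly 90 minutes. Extra libraries would fix neither problem.

Mate carriers together and select the quarter of pups that are homozygous, using a PCR that distinguishes the inserted from the empty locus. Give them the same dose or vehicle shortly before excision, with treated wild types alongside. Track area against day 0 through day 3. From parallel animals, collect wound edges at 24 hours, freezing half of each and staining the other half for p21 protein.

This approach has limited support and has not behaved consistently across labs, so confirm dermal depletion separately from epidermal counts. Then sequence a pilot from the verified cohort and use its between-mouse variation to choose your sample size.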